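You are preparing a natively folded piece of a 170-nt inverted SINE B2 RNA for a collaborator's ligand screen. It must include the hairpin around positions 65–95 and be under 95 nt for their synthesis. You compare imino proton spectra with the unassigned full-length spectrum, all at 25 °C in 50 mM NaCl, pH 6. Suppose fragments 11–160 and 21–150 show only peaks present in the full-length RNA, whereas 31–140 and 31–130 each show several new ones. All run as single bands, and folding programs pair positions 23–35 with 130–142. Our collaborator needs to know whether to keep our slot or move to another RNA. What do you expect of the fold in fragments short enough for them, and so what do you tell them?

Fragments 11–160 and 21–150 show no foreign imino peaks, which suggests that the outer twenty or so nucleotides at each end are dispensable for the remaining fold. New peaks appear when the 5′ end moves to 31. That could mean the core needs the outer sequence, in which case every shorter piece would fail, but the positions of the cuts matter.

The predicted helix joins 23–35 to 130–142, and both well-behaved fragments contain all of it. Fragment 31–140 removes most of its 5′ strand while leaving nearly all the 3′ strand. Fragment 31–130 removes almost all the 3′ strand but retains 31–35. Each therefore carries nucleotides that have lost their partners. These can fold back, pair with a loop or invade a neighboring stem, any of which could produce new imino peaks.

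Cutting further, to within 36–129, removes both leftover strands. What remains is the region enclosed by the helix, whose native secondary structure should be internal to it. The hairpin at 65–95 lies well inside. The two apparent failures thus share a possible cause that a shorter fragment would lack, and 36–129 is 94 nt, just within the limit.

Different solution conditions cannot explain the new peaks, because the conditions were matched. Single bands argue against degradation or stable dimers, though they say little about pairing within a monomer. Some new peaks could simply reflect native pairs beside a new end, which would be harmless. The real remaining risk is that the core needs the closing helix to hold a junction together. The helix is also only predicted, and unassigned spectra cannot locate the changes.

I would tell the collaborator to keep the slot for 36–129, because I expect the native fold to return once both remnants are gone. Before they synthesize it, I would make that exact fragment and check that its imino peaks overlay the full-length spectrum in numbers reasonable for its size. I am moderately confident, and would tell them this remains a forecast until that spectrum is in.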